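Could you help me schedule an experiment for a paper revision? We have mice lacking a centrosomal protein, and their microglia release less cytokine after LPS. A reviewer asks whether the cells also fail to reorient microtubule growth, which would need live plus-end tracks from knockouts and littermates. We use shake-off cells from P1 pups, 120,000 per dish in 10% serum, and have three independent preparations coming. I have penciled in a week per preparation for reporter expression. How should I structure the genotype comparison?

First cut that week to two days. Your comparison needs healthy, unprimed cells filmed within four days of plating, and neonatal cultures in serum express standard AAV-DJ quickly enough without an evolved capsid or mRNA.

Buy single-stranded AAV-DJ expressing a plus-tip-binding eGFP fusion from CBh. Seed on collagen IV-coated glass in DMEM containing 10% FBS and 10 ng/mL CSF-1. Give 5 × 10^4 genomes per cell. Cell count times MOI over titer comes to 3 µL for a stock of 2 × 10^12 per mL. Expect subdued, consistent fluorescence, which tracks well.

This rests on one group's experience, and others report mixed outcomes. Try a threefold step in each direction first, retaining the lowest dose with distinct comets. Vector alone should leave Nos2, Ptgs2 and Il1b unchanged, but confirm that in both genotypes alongside untreated and LPS controls.

On imaging day, take five-minute movies at baseline, one hour and four hours after 5 µg/mL LPS. Wild-type growth should turn outward first, with track numbers peaking later. Compare those changes between genotypes, treating preparations as replicates.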